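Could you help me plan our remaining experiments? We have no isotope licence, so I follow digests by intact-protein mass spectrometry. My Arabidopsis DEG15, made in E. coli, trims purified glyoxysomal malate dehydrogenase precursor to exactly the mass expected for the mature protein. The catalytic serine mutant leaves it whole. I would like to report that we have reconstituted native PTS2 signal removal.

Hold that claim for now. This junction is so vulnerable that nonspecific proteolysis, including DEG15's own, can yield the very same mass. Your mutant shows only whose active site did the cutting.

Digest thiolase and glyoxysomal citrate synthase precursors with freshly purified enzyme, alongside buffer and mutant controls. Claim specific processing only if both mature masses appear, and only with active enzyme. Be prepared for bacterial DEG15 to process neither, even with calcium and calmodulin. The assay still needs validation, so include plant-derived dimer as a positive control if possible.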